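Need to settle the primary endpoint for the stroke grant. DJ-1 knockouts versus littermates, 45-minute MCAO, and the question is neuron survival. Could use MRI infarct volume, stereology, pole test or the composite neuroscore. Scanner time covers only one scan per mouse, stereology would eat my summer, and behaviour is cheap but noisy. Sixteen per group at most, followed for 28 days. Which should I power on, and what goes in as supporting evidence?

Power on stereological counts of surviving striatal neurons at day 28. Your question is neuron survival, and a 45-minute occlusion can cause selective neuronal loss that MRI misses. To save your summer, count only the striatum, using NeuN and the optical fractionator on about eight to ten sections, aiming for 150 to 200 cells per side. Report totals relative to the opposite side, because shrinkage distorts density.

Sixteen per group gives 80 percent power for a difference of about one standard deviation at a two-sided alpha of 0.05. Losing three per group raises that to about 1.15, so budget for deaths.

I'd rank the supporting evidence this way:

1. Use the one scan for oedema-corrected T2 infarct volume at 48 hours, which helps separate larger initial injury from delayed loss.
2. Run the pole test at baseline and days 7, 14 and 28, since DJ-1 knockouts may differ before stroke.
3. Take the neuroscore over the first three days as a severity check, since it loses sensitivity later.

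Confirm occlusion by laser Doppler, prespecify exclusions, count blind and report mortality by genotype. Time the counting on three pilot brains before submitting. If it is still unaffordable, make MRI primary, reword the aim around infarct size, and bank the sections.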